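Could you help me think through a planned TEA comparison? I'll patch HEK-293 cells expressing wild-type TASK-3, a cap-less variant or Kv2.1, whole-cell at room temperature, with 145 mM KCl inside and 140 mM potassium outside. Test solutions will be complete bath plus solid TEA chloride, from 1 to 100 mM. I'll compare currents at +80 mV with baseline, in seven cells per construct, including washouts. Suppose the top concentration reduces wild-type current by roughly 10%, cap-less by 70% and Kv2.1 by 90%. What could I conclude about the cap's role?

The signal begins as potassium leaving the pipette-filled cell. Adding solid TEA chloride leaves external potassium nearly unchanged, so the driving force at +80 mV is essentially preserved. However, 100 mM adds roughly 180 mOsm/kg, drawing water from the cell and possibly reducing current without block. Wild-type experiences the same shrinkage and loses only 10%. Osmolality could explain that small loss, but explaining 70% would require cap removal to create about sevenfold greater osmotic inhibition. That is much less likely than exposing a TEA site, especially if inhibition appears at 10 mM, where osmolality rises only about 6%.

Current can also bypass the expressed channels through the seal or endogenous channels, and series resistance can mask some block. These effects should be modest with well-expressing, compensated cells, and are unlikely to create a 60-point gap. Washout distinguishes inhibition from rundown, while Kv2.1 confirms that active TEA reaches the cells.

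The result would therefore support the cap shielding TASK-3's outer pore from extracellular TEA. Assuming simple one-site block, the cap-less IC50 would be roughly 40 mM at +80 mV, against well above 100 mM for wild-type. Steric obstruction is the likeliest explanation, although these recordings would not separate it from electrostatic effects or subtle rearrangement of the pore mouth.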